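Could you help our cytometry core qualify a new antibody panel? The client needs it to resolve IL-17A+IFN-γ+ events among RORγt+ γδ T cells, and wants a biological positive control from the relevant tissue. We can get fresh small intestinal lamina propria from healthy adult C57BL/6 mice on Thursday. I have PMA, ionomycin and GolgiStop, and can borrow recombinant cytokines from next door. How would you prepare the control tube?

Events appear in that quadrant when a cell makes both cytokines while secretion is blocked, so your control depends on the stimulus as much as the antibodies. In this population, PMA and ionomycin alone leave the quadrant nearly empty, and you could reject a good panel.

Borrow mouse IL-23. Culture the cells with 40 ng/mL in complete medium for 3 hours at 37°C, leaving secretion unblocked. Next, bring the well to 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop. Harvest into cold PBS 3.5 hours later, stain for viability and surface markers, then fix, permeabilize and stain RORγt and both cytokines.

Your neighbors may offer IL-12, but it is poorer at eliciting the double producers you need. That difference has had little testing, so spare cells could go into a matched well at 20 ng/mL.

Use a GolgiStop-only tube for background and an unprimed PMA/ionomycin tube to show what priming adds. If IL-17A is bright but IFN-γ is missing, verify IL-23 activity and Tbet expression before failing the panel.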